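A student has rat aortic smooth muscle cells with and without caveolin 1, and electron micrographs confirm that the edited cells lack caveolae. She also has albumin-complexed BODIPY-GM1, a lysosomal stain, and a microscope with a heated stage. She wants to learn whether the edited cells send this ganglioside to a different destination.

Most people would first try cold labeling and 15 minutes of warming.

**Why could that mislead?** Caveolae bud slowly, so other routes probably dominate early. Missorting emerges after prolonged lipid excess.

**What should she do?** She should load 5 µM probe continuously for 3 hours at 37 °C, wash, chase for 1 hour, and compare the lysosomal fraction of fluorescence.

**What should she expect?** Loaded knockouts should show more lysosomal probe, while briefly labeled controls match. Results vary between labs, so she should check several clones, varying concentration and time separately.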